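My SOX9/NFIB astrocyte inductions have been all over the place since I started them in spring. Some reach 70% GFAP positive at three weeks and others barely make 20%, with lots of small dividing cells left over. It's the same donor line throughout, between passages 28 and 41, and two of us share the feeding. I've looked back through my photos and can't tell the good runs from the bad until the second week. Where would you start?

I'd start with selection. Those small dividing cells most likely missed or silenced one or both factors, and a few early survivors would take until week two to become obvious. Stain a bad run for SOX9, NFIB and Ki67, using a tag or reporter if you have one, since neural progenitors express these factors themselves. Add OCT4 to catch leftover iPSCs.

If the small cells lack the transgenes, redo your kill curves and select for each construct until a parental control well is completely dead. Use one titered virus batch in single-use aliquots, or reselect if it's a stable line. If they express both, suspect crowding or uneven dox exposure. Seed by count, use fresh dox, and agree on one written feeding schedule, weekends included. Passage drift comes next, which you can fix by banking early cells and staying within five passages of thaw.

Before setting up again, list every run's result against passage, virus and medium lots, density and who fed it. Then compare early and late passages at your usual density and half of it, with each of you feeding a duplicate plate. Fix spare wells on days three and seven to find an early warning for bad runs.

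If dividing cells persist, try 2 µM Ara-C for 48 hours in week two, on one well first because young astrocytes divide too.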